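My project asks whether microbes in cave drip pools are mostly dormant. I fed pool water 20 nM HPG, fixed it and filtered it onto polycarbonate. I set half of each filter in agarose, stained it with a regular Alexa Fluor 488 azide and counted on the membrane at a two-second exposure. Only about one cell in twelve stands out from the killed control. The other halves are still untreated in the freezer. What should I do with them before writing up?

Use them to test whether your preparation concealed active cells. Regular azide can halve the count in faint samples, early embedding about doubles background, and the membrane adds its own glow. Your result does not yet establish dormancy.

Take wedges from the untreated halves, killed control included. Incubate each for 30 minutes, dark and at room temperature, in 300 µl of new copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide. Follow with three 20 ml washes in ultrapure water and 10 minutes of drying at 37 °C. Agarose belongs after this stage, and only if you hybridise.

Next, lay the cells against a slide thinly coated with 3% gelatine, allow it to dry and pull off the filter. Background should fall to roughly a third. Verify that the cells came across by comparing DAPI counts.

Recount at least 800 cells per replicate at a fixed exposure, resetting the threshold so that under 2% of killed cells qualify. The size of the improvement is uncertain for cave water, so compare the two halves directly.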